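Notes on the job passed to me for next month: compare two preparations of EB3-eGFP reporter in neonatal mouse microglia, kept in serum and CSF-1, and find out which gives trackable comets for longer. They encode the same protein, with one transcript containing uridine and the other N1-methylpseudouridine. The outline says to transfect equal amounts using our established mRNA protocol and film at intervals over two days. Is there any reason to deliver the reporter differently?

If I rushed to swap in a virus, I could end up with good comet movies that say nothing about the comparison I was given.

I know why the idea occurs to me. When the goal is just to see growing ends in these cultures, people often pick mRNA because they believe standard AAV won't work in time. Yet single-stranded AAV-DJ gives trackable signal there in two days, subject to a first-run check because labs' results differ.

That belief plays no part in this outline. My two samples differ in a nucleoside that is incorporated when the RNA is made in vitro. AAV delivers DNA, which the cell transcribes using its own nucleotides, so the difference would vanish. That is true whether AAV-DJ is an unusually good capsid or these cells take up many capsids. The synthetic transcripts are what I am measuring, and transfection is the right way to deliver them.

I'll follow the outline, transfecting equal amounts of each mRNA, filming over the two days, and comparing how long the comets remain trackable.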